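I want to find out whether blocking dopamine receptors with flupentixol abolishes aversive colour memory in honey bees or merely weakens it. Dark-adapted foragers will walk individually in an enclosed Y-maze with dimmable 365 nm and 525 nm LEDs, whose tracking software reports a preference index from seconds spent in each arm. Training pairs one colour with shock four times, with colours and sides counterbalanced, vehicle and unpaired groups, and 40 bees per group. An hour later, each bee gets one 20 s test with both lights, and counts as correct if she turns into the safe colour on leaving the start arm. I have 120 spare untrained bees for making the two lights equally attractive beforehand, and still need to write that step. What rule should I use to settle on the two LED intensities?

The software reports time in each arm, but my memory score is the first turn out of the start arm. Those need not balance at the same intensities. The turn depends on which light pulls harder from the junction, while time also reflects walking speed, lingering at the LED and adaptation. A dark-adapted bee could head for UV first and then wander enough to give an index of zero. Tuning to that index risks leaving a strong bias in the very thing I score.

Matching photon flux would not solve this, because the UV and green pathways differ in sensitivity and in how strongly they drive phototaxis. Side bias worries me less, since swapping sides separates it from colour. Counterbalancing the shocked colour should likewise keep pooled chance at 50%, but it cannot restore lost sensitivity. If nearly every bee turns to UV, one subgroup sits at ceiling and the other at floor, and a weak memory may move neither much. Strong memory in vehicle bees might still overcome the pull, so weakening by flupentixol would look like abolition. The unpaired groups would reveal the bias only after I had spent the animals.

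First turns give just one binary observation per bee, so I need to budget the 120. Sixty should locate the balance roughly, and another sixty would estimate the split to within about 13 percentage points. That cannot prove equality, but I am fairly confident it is enough, because a modest bias costs little sensitivity and a severe one would show.

My rule will be to use the intensities at which untrained bees make their first turn to each colour equally often, under the same dark adaptation and 20 s test, with each bee used once and sides balanced. I will fix green at a moderate level that gets bees walking and run 60 through a staircase, lowering UV after a UV choice and raising it after a green choice in shrinking logarithmic steps. I will then check the estimated balance on the remaining 60, accepting it if 24 to 36 turn to UV first.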